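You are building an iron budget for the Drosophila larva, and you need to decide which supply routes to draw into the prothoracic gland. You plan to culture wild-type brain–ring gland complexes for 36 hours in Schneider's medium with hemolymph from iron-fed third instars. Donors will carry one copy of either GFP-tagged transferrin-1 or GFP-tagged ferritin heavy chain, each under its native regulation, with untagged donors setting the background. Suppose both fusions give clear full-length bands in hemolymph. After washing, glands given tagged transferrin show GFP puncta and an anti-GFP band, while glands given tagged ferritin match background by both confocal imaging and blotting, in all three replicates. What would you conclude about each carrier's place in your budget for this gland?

Both fusions are full length in hemolymph, so failed expression or secretion does not explain the difference. Transferrin gives puncta and a band above the untagged background, which argues against autofluorescence and fits uptake. Ferritin gives neither in three replicates, so chance is a poor explanation. Acid quenching of GFP alone would not erase the blot signal either.

Could having only one tagged copy leave most ferritin invisible? That is unlikely, because each cage contains about twelve heavy chains, so most cages should carry some GFP. Those tags might hinder receptor binding, although nothing here demonstrates that.

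Now put the observations into the units of your budget, which counts iron. An insect transferrin delivers one or at most two atoms per molecule, whereas a ferritin cage can hold a thousand or more. Even with six tags per cage, ferritin could bring in a hundred times more iron per GFP. At high uptake you would see both carriers, but as uptake falls, ferritin would disappear from your assays while still potentially matching transferrin's iron delivery. Feeding the donors iron makes well-loaded cages more plausible.

The 36 hours matter too. Early in an incubation, signal follows entry, but later it levels off where entry balances destruction or export. Your endpoint probably reflects that standing pool. Ferritin is generally dismantled in lysosomes to release its iron, so a working route could leave little protein behind. Conversely, transferrin could linger in vesicles without contributing much metal. The long incubation therefore does not turn either signal into a cumulative total.

I would draw transferrin as a probable supply route of unknown size and keep ferritin as a dashed, unresolved route, without assigning it zero or ranking it second. I am fairly confident that the gland takes up transferrin, and very confident that these data cannot exclude substantial delivery by ferritin. Before giving either arrow a number, make one direct comparison, supplying each untagged carrier loaded with isotopically labeled iron at its hemolymph concentration and measuring the label in washed ring glands dissected away from the brain.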